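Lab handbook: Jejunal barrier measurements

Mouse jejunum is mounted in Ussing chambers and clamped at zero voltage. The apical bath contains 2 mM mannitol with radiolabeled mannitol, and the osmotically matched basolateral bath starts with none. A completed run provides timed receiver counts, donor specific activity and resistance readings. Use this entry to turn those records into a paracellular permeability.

1. Consider whether a carrier moves the solute, because this determines the calculation. With phosphate at 2 mM, even a scarce, saturated carrier can supply much of the absorption, so the gradient must be reversed and the two fluxes compared before either is called paracellular. Mannitol has no appreciable carrier route in jejunum, so the absorptive measurement is sufficient here.

2. Convert counts to cumulative amount using donor specific activity. Correct for withdrawn samples, since each removes some tracer.

3. Fit the steady portion of amount against time, and divide the slope by exposed area to obtain flux, J. Omit the initial lag, when tracer is still equilibrating within the tissue.

4. Calculate P = J/C, which applies while the receiver remains nearly free of mannitol. With J in nmol/(cm²·s) and C = 2,000 nmol/cm³, P is in cm/s.

5. Inspect the resistance record, because damaged edges or deteriorating tissue add leak. For sound preparations, report P as the paracellular permeability to mannitol.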